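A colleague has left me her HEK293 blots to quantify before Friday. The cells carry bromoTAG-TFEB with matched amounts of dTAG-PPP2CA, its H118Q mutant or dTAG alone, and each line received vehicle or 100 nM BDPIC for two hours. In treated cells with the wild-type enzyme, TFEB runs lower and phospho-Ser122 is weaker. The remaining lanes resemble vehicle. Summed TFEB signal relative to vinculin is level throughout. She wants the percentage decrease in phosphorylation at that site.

A weaker phospho-band would mislead me if the compound were removing the protein itself. That can happen when chloroalkane bridges engage a Halo fusion, and the sign is a total band that fades with dose, even without active phosphatase.

Her system uses bromoTAG and non-covalent BDPIC, however, and total TFEB is unchanged. There is no loss to account for. The response also needs both the compound and a functioning enzyme, so I can read it as dephosphorylation and do ordinary densitometry.

I'll use unsaturated exposures, subtract background and draw the total TFEB box wide enough to include the slow and fast forms. For each lane I'll divide phospho-Ser122 by total TFEB. The percentage decrease is 100 × (1 − treated ratio / vehicle ratio), using the vehicle from the same line. I'll calculate that for each biological replicate and give her the mean and spread.

Nothing here calls for new constructs. The legend will say that recruiting PPP2CA reduced Ser122 phosphorylation under these conditions.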